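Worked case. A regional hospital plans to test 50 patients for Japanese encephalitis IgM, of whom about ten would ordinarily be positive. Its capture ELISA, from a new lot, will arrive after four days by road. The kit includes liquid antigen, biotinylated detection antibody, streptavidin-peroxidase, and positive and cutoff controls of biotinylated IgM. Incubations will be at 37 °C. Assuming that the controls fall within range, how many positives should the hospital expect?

Begin by tracing how each well gets its colour. The controls appear to require fewer components than the specimens do. Wherever this is so, a passing control leaves the extra components untested, and sensitivity may lie anywhere between normal and nil.

The extra components here are antigen and detection antibody. With both intact, the hospital should find about ten positives. With either weakened it may find fewer, and with either inactive it will find none, wrongly suggesting another cause for the illnesses. The controls would probably look the same in all three cases. Running them with and without the two reagents would settle this, as persistent signal demonstrates a bypass.

The forecast of ten thus needs evidence that surrogate controls cannot supply. On delivery, screen the lot with 8 to 10 known sera spanning negative, weak and strong reactions. In each patient run, include a negative serum and an independently confirmed Japanese encephalitis IgM serum, chosen to be weak so that partial deterioration shows. Accept the negatives only if this serum reads positive, and otherwise retest with a working lot or through a reference laboratory.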